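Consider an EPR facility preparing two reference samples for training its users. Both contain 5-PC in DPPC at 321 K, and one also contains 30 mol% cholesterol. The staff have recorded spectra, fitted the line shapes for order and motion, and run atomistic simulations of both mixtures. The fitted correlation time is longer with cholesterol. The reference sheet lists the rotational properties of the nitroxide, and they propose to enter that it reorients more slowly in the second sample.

Notice whose motion goes on the sheet: the nitroxide's. That is the very group producing the signal, so the ordinary reading is right.

Trouble would begin if we used these numbers to describe unlabelled DPPC. In fluid-phase simulations, cholesterol can order its upper chain with little change in correlation time, even though the label slows about twofold. Laboratories differ on that pattern, and anyone making a claim about the host should check it with NMR relaxation. Here, however, nothing is being transferred from one molecule to another.

So we carry on as usual. Inspect the line-shape fits, make sure that order and time are each well determined, and enter both with the temperature, composition and fitting model. Divide the time with cholesterol by the time without it to express the slowdown. If the staff want to include their simulations, they should calculate spectra from them, add probes until the shapes settle, and compare with the recordings. The sheet can say that the nitroxide reorients more slowly, with no correction needed.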